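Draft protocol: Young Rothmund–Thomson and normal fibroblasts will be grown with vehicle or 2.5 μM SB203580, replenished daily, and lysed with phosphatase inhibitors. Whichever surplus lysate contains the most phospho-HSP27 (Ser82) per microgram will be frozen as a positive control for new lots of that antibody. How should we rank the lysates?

Comments: Measuring a downstream mark in inhibitor-treated cells can mislead, since a mark with several sources may remain after one is cut off. Patient cells like these can, for reasons unknown, keep their phospho-HSP27 despite p38 blockade, which is why proof of inhibition rests on losing the upper MK2 band.

The error arises only when the mark is used to infer p38 activity, however. You want the phosphorylated protein itself, and it will serve as a control whichever kinase made it. An ordinary blot is enough.

1. Load equal protein from each lysate on one gel.
2. Probe for phospho-HSP27 (Ser82), avoiding saturated exposures.
3. Aliquot the strongest lysate and store it at −80 °C.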